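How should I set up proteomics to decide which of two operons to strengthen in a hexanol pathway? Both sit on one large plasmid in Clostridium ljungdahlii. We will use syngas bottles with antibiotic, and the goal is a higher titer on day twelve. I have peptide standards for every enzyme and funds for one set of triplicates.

**Best answer.** You get one look at a system that has to work for twelve days. Whatever looks ample near the start of a process may be scarce later, so when you look can determine what you diagnose.

A routine exponential sample could overstate your lasting enzyme supply. You might then strengthen one operon when the other, or the whole pathway, is what runs short.

Strains that look alike early can differ by stationary phase, and expression from a plasmid can wane under continued selection. The cause is unknown, and applying this sparse evidence to your operons is only a suspicion, which paired early and late samples would test.

With one harvest, go late. Find the plateau from pilot density, pH and product curves, then collect three bottles just as they reach it, before density falls. Keep them supplied with gas so that starvation doesn't set the timing, and compare the operon totals from those early stationary samples.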